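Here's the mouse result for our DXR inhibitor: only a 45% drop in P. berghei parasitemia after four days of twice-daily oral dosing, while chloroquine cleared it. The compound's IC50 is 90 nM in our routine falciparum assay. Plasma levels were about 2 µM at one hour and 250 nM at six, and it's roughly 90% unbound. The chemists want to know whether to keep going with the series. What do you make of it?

I'd keep going, because this looks like inadequate exposure and the series hasn't had a fair test. An eightfold fall in five hours gives a half-life of about 1.7 hours. Extrapolating, free drug drops below your IC50 at about eight hours and reaches roughly 20 nM by the next dose. You probably need sustained cover above the IC90, which you may have for only half of each interval.

The other main possibility is that P. berghei is less sensitive, since 90 nM is a falciparum number. Its enzyme, drug uptake or preference for reticulocytes could all matter. Compare the two species in matched short ex vivo assays, or test both enzymes. If you haven't already, also confirm that 200 µM IPP rescues falciparum from the compound.

Then repeat the study with dosing every six hours or by minipump, aiming for free troughs above the IC90. Measure those troughs in infected mice and include fosmidomycin as a comparator, since chloroquine only shows that the model works.

If continuous cover clears the parasites, the chemists should prioritize half-life over potency. If P. berghei proves less sensitive, move to falciparum in humanized mice. I'd only consider stopping if sustained exposure fails against a parasite you know is sensitive. Before you do, compare falciparum IC50s in 10% whole and delipidated plasma from the same donor, restoring fatty acids and cholesterol. Falciparum can partly bypass DXR inhibition by salvaging plasma prenols, probably geranylgeraniol. Whether this matters in vivo is uncertain, but protection by whole plasma would argue for trying higher troughs.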